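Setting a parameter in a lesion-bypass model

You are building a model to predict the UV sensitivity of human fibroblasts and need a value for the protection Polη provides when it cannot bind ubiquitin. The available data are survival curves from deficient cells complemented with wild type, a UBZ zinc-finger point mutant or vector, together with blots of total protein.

Fix the parameter only after testing nuclear-targeted Polη 1–511, which lacks the entire UBZ. Point mutants can load poorly onto chromatin and protect much less than this truncation, building an inflated ubiquitin dependence into every prediction. Measure chromatin-bound protein by fractionation, and include a full-length mutant of the deleted PCNA-binding box, PIP2. If the point mutant shows both defects, derive an approximate value from the truncation relative to that control. Repeat the comparison with all PIP boxes inactivated to learn whether the model needs overlapping contributions from PCNA and ubiquitin binding.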